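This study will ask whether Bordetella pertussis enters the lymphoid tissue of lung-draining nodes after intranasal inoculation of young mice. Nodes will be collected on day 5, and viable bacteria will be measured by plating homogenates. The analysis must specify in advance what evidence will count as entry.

Colonies will be reported as node-associated bacteria, because some strains culture well at this time point while appearing only on or outside the capsule.

Matched nodes collected that day will be stained for bacteria, B cells and T cells. Whole sections from several depths will be counted by lymphocyte zone, capsular margin and surrounding tissue. If colonies per node times the volume fraction imaged predicts only one or two sightings, sectioning will continue.

Intact bacteria within lymphocyte zones will establish entry. Bacteria confined to the margins after adequate sampling will be classified as mainly peripheral.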